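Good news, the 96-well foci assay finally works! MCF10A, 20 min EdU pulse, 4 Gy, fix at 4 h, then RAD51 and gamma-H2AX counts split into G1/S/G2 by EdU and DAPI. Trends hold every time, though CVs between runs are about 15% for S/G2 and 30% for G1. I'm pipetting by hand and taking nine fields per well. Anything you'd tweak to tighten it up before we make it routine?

Those CVs are respectable for a manual foci assay, and I'd go ahead and make it routine. If the 30% is for RAD51 in G1, it mostly reflects a mean close to zero, so report the absolute count and SD instead.

If it's for gamma-H2AX, check how many G1 nuclei you capture. Aim for at least 200 per phase per well, in triplicate wells. Reanalyze an existing plate using half the fields: if replicate agreement gets clearly worse, going to 16 should help. Otherwise, nine is enough.

The most useful bench tweak is consistent culture, because MCF10A cells are sensitive to confluence and EGF. Keep the seeding density, time since feeding and passage range fixed, and irradiate at around 50 to 70% confluence. Let freshly seeded plates sit for 20 minutes at room temperature, fill the outer wells with PBS, and add EdU and fixative with a multichannel in the same order each time.

Then lock the antibody lots, exposures and spot detection settings, but check the EdU and DAPI gates per plate. Put 0 and 4 Gy reference wells on every plate so you can normalize and spot drift. If you pulse before irradiation, note in the protocol that some EdU-positive cells will have reached G2 by fixation. Likewise, G1 can include EdU-negative daughters of cells irradiated in G2/M, so if you ever want to claim RAD51 foci formed in G1, check that they persist with nocodazole blocking division from an hour before irradiation until fixation.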